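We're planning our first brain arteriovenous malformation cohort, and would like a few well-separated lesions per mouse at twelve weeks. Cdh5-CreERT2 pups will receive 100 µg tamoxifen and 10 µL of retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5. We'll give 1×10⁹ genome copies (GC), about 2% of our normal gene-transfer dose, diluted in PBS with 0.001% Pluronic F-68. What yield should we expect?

The usual fear with dilute vector is losing it on plastic, but your Pluronic takes care of that.

What catches my eye is that you define the dose as a percentage of something devised for another aim. Rules of that sort build in the demands of their original setting, and pull your estimate towards it. Soil ecologists meet this when they wet natural soil to the percentage of capacity that suits artificial soil. Finer pores withhold more of the water, and their earthworms end up too dry.

Your reference is gene transfer, where success means extensive transduction. A few malformations probably need just a few initiating events, so your estimate errs upwards. How far is a fact about this model: expect nearly 60 lesions per brain and reduced survival. You would lose much of the cohort's value before twelve weeks.

Let the desired count decide instead. About 3×10⁷ GC yields roughly two lesions, with survival to adulthood. For your 10 µL injection, that means 3×10⁹ GC/mL, prepared by serial dilution in the same buffer. The evidence is slim and titres vary between facilities, so run small groups at 1×10⁷, 3×10⁷ and 1×10⁸ GC first. Count lesions across whole brains, and confirm spacing and survival at twelve weeks before committing the main cohort.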